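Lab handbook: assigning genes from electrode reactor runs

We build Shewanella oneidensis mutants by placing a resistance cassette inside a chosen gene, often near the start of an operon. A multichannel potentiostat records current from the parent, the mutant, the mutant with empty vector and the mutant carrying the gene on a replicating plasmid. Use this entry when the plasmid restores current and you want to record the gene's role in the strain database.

1. Harvest cells from each reactor and measure downstream transcripts by RT-qPCR. Current alone cannot show which genes resumed working.
2. Examine rescued strains by Southern blot for integration or cassette loss. Replicating plasmids can apparently recombine with the locus and reactivate later genes, although the evidence is slim.
3. Do both checks even when all clones agree and the empty vector fails. Every clone can be affected, and the empty vector lacks the matching sequence.
4. Credit the gene if current recovers while later genes stay silent. Otherwise, record only the operon, because any restored member could be responsible.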